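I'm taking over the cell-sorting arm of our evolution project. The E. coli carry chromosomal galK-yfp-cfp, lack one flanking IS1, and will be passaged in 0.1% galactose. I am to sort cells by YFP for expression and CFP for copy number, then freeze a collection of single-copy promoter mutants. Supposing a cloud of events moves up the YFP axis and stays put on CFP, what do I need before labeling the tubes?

The usual move would be to gate that cloud and call it promoter mutants, but that gate also admits amplified cells. With this cassette and selection, galK gains copies in some clones while CFP stays ancestral. The missing IS1 cuts amplification sharply and still lets some through. The likely reason is a duplication that needs no repeat and stops short of cfp. Tightening the gate won't help, because I would still be measuring the neighbor.

So the sorter will supply candidates, and qPCR on galK will count their copies however those copies arose. My workflow is this:

1. I'll streak the sorted fraction and its source population, then pick a bright colony and an ancestral-looking sibling for each population.

2. I'll grow them overnight in the galactose evolution medium, since duplications are unstable and I want to keep selection on. Then I'll extract genomic DNA, including a preparation from the single-copy ancestor.

3. I need primers within galK and within a distant reference gene, outside the amplified region. A genomic DNA dilution series gives each pair's efficiency as E = 10^(−1/slope), with Ct plotted against log10 input.

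4. I'll run three technical replicates per gene per sample and average the Ct values.

5. I'll calculate the Pfaffl ratio, E_galK^ΔCt_galK / E_ref^ΔCt_ref, taking each ΔCt as ancestor minus sample. I expect the siblings to sit near one.

6. I'll sequence every candidate's promoter. Doing only this would catch wrong labels, but would leave bright clones with ancestral promoters unexplained.

A candidate with more galK than its sibling and ancestor gets filed as amplified, and I then retest the whole class from that gate. One with ancestral dosage and sequence gets set aside for a search farther upstream or in trans. Only clones with one galK copy and a promoter change go into the promoter-mutant box.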